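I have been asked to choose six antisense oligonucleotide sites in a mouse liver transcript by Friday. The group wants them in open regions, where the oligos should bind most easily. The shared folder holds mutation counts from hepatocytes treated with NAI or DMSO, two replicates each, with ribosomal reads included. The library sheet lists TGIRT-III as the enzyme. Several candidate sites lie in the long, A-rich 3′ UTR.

A quick ranking by mean reactivity could discard some of my best sites. When TGIRT-III reads NAI adducts, adenine can show the smallest rise in mutation rate, although I am used to it being bright in other SHAPE data. An open, A-rich site could therefore score as closed. That expectation rests on one protocol and gives me no correction factor, so I need to calibrate before ordering anything.

First, I will keep positions with at least 1,000 reads in both the NAI and DMSO libraries and calculate each increase as the NAI rate minus the DMSO rate.

Second, before any scaling, I will plot cumulative distributions of treated and control rates for each base. I will divide adenine's mean increase by that of the other three and see whether both replicates agree. I expect A to come last, with no particular order among the rest.

Third, I need to know whether quiet adenines are simply paired. The ribosomal reads let me compare bases at positions known to be unpaired and accessible. If A lags even there, I should suspect the assay, though I cannot tell whether NAI modifies it less or the enzyme records it poorly.

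Fourth, I will ask whether unpaired ribosomal adenines still score above paired ones. If so, I can try normalizing each base on its own. If not, I will give adenines no folding constraints, since scaling them up would only magnify noise. Neither fix is proven, so I will keep one only if it recovers the known structure better.

Finally, I will rank 50-nucleotide windows around the candidate sites, then rank them again without adenines, because averaging leaves composition bias intact. A site that looks closed only when its adenines are counted stays on my shortlist. A site with too few other bases to judge gets marked as unresolved.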